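An exercise physiologist naturally assumes that fluid drunk, less urine passed, is fluid retained. Concentrated milk drinks, however, can leave unabsorbed carbohydrate holding water in the bowel. That water departs in stool, yet the formula scores it as rehydration. Any quantity found by subtraction inherits all the losses that nobody measured.

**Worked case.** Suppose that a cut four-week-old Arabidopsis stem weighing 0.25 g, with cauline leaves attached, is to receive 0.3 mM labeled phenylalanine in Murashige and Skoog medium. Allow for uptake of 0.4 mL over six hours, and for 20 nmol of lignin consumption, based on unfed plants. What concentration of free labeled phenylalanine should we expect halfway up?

The tempting calculation takes 120 nmol absorbed, removes 20, and divides by the mass to give 400 nmol/g. It recognizes one exit and treats everything else as stored. Uptake here is the drink, and the lignin allowance is the urine. Additional consumption and delivery to other organs are the uncollected stool. The answer must err upward, and standards chosen from it could miss the samples altogether.

Arithmetic cannot supply the true distribution. Under these conditions, expect about 70 nmol/g in the basal 2 cm and about 4 above, a roughly twentyfold drop that the uniform endogenous pools give no hint of. The lignifying base probably strips phenylalanine from the rising sap, and the added supply appears to accelerate its consumption.

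Treat uptake only as a ceiling. Center the upper-stem standards near 4 nmol/g and span roughly 0.2–100, which also covers unlabeled phenylalanine. Then adjust that range using pilot extracts of consecutive, rinsed 2 cm segments.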